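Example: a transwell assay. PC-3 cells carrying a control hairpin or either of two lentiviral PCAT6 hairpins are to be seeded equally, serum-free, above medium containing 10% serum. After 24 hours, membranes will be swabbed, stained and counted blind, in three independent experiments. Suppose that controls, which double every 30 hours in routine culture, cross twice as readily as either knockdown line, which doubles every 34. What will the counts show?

The final count represents cells that were seeded, survived, attached, crossed a pore and remained on the underside through staining, plus any daughters produced along the way. Cells that never cross are removed by the swab, so poorer survival or attachment after knockdown could resemble poorer migration. To produce a twofold gap alone, however, it would have to remove about half the knockdown cells within a day. That is unlikely for lines that grow almost as fast as controls, since PC-3 cells generally tolerate brief serum withdrawal.

Division could also inflate the control count. At routine growth rates, controls would multiply by 2^(24/30), or 1.74, in 24 hours, and knockdown cells by 2^(24/34), or 1.63. The ratio is only 1.07. Even that is probably generous, because the cells start without serum and reach the serum-rich side at different times. Proliferation could therefore shift a twofold difference to roughly 2.1-fold, but could not create it.

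After crossing, cells could drop into the lower well or wash off during staining, while incomplete swabbing could leave unmigrated cells to be counted. PC-3 cells are adherent and normally stay on the membrane, and nothing here suggests unequal losses. Residual upper cells would slightly narrow the gap.

The counts should show about twice as many control cells as cells from either knockdown line, putting each knockdown at roughly 50% of control. That difference can reasonably be read as reduced migration, with proliferation contributing about 7% at most to the ratio.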